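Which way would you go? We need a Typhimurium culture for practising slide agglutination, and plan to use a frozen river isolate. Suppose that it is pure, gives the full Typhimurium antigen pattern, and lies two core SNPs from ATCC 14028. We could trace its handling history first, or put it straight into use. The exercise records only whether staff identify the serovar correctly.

A supposedly wild isolate that resembles a common reference does raise a question of provenance. Likeness can't reveal origin when a strain has near-identical descendants both inside and outside laboratories, as 14028 does, possibly through recurrent escape. Yours could be a real river organism or a stray control, and in a water survey the difference would matter.

Your exercise, though, asks only for the serovar. The culture is Typhimurium under either history, and it expresses the antigens that your staff have to detect. Nothing that you could learn by tracing it would change the correct answer.

So put it straight into use. Grow a fresh subculture, include the normal saline control for autoagglutination, and mark the results against Typhimurium.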